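Reactions that work well in clean buffer can be held back by whatever accompanies a real sample. In sequencing library preparation, the enzyme mix USER II opens hairpin-shaped DNA adapters. It cuts free adapter well, but cuts little product in a finished ligation until the DNA is purified. Some carried-over component, still unidentified, is probably responsible.

Likewise, oxidised glutathione in blood is measured by the speed of an enzyme reaction. Extraction with ethyl acetate slows that reaction sharply, probably through residual solvent. Treating the standards alike corrects the bias, but cannot give back the lost sensitivity.

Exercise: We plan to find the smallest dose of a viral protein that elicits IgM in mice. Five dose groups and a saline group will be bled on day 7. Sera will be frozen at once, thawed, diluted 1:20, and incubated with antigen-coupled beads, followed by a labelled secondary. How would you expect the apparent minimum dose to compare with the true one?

Solution: Here too, detection takes place in a mixture whose other ingredients may impede it. The serum matches the finished ligation or the extract, and its active complement matches the carryover. Complement probably blocks the secondary's access to bound antibody, and can lower signals two- to tenfold. High doses would stay positive while low doses looked ineffective, making the apparent minimum too high. As with glutathione, matched controls cannot restore the lost signal.

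No purification is needed in this case, because 30 minutes at 56°C inactivates complement. Dilution is no substitute, as it can recover abundant IgG while weak IgM stays undetected. The benefit varies between laboratories, so first compare heated and unheated portions of low-dose and saline sera. If separation improves, heat every group once, test at 1:20, and call responders above the mean plus three standard deviations of about 25 equally heated negatives.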